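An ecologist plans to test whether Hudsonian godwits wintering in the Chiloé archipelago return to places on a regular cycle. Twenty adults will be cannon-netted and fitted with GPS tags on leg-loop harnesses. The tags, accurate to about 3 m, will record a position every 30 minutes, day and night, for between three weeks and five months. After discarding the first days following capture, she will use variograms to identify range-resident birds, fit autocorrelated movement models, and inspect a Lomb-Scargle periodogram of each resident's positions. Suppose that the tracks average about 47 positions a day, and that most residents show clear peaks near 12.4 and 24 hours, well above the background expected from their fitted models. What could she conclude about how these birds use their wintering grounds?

Let's put the timescales side by side. Sampling every 30 minutes gives us about 25 positions per tidal cycle and 48 per day, so both periods are comfortably sampled. Even three weeks covers about 40 tidal cycles and 21 days. Movements between flats and roosts probably span hundreds of metres to kilometres, dwarfing the 3 m error.

Could gaps create the peaks? Tags that regularly fail at night can imprint a daily rhythm on a periodogram. But we have 47 of 48 possible fixes, so only about 2% are missing, far too few to plausibly generate strong peaks. Ordinary lingering in one place gives a smooth background, which the fitted models already account for.

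Could the 12.4-hour peak simply be the 12-hour harmonic of a daily routine? Those frequencies are about 1.93 and 2.00 cycles per day, so we need roughly 15 days to separate them. Even the shortest tracks should just manage that, and the longer ones will do so easily. Separating 24 hours from the 24.8-hour lunar day takes about 30 days, so we should rely on the longer tracks for that distinction.

She can conclude that most range-resident godwits revisit places on both tidal and daily cycles. The natural reading is that they move between feeding flats and roosts with the tide, and use somewhat different places by day and night. Mapping positions against tide height and daylight would identify those places, although the peaks alone don't tell us whether food, predators or disturbance drives the daily pattern.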